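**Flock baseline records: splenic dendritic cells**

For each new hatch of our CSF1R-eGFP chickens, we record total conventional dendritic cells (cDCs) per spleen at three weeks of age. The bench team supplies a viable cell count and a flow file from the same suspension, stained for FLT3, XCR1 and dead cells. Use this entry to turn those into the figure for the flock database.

1. Retain all live singlets and remove any eGFP gate, because roughly 20% of cDCs are reporter-negative or low despite undiminished surface CSF1R.
2. Plot FLT3 against XCR1 and select the FLT3-high XCR1-positive cluster, since these markers identify cDCs independently of the transgene.
3. Enter (selected events ÷ live singlet events) × viable cells recovered, which scales the sample to the preparation.
4. Finally, note each bird's eGFP split, because the 20% estimate is provisional. If every cDC is green, check for a leftover gate or acquisition threshold.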